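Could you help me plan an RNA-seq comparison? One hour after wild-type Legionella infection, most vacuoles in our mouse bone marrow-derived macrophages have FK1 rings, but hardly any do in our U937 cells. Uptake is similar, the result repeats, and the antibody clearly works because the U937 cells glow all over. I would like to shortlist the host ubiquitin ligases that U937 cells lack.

The glow throughout your U937 cells is what needs attention. FK1 recognizes cytosolic polyubiquitin, which may conceal coated vacuoles however well uptake matches or the result repeats. Your shortlist depends on a difference you have yet to establish.

Both hosts can ordinarily be scored intact, at something like 55–80% positive. Masking in U937 differs between labs for unknown reasons, and a similar claim for Drosophila Kc167 is unverified, so test your own cultures.

1. Stain intact cells of both types after wild-type and dotA infection. If the strains are plainly distinguishable in each, score those coverslips.

2. Image with identical settings and no saturation. Calculate contrast as (rim mean − adjacent cytosol mean) / cytosol standard deviation. Ask whether the excess rim intensity in mouse cells would be visible against U937 cytosol. A secondary-only slide cannot answer this.

3. If the glow hides the wild-type signal, break both cell types gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide. Follow breakage under the microscope. Remove nuclei and unbroken cells at low speed, spin the postnuclear supernatant onto coated coverslips, then fix and stain.

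4. Find vacuoles using a membrane marker, without consulting the ubiquitin channel. Score at least 100 per replicate, with the cutoff taken from dotA vacuoles.

5. Verify that the mouse score is similar before and after isolation and that dotA remains negative. These checks, the buffer, and the contrast measure are general practice rather than a validated protocol.

6. Compare hosts again. If the gap closes, masking probably explains it. If it remains, examine timing, membrane damage, ubiquitination, and selective loss of fragile vacuoles.

Order the sequencing only if a difference survives. Seeing masking neither proves equal recruitment nor gives you a factor for correcting old counts. While the positive control is obscured, record that recruitment could not be reliably assessed in intact U937 cells.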